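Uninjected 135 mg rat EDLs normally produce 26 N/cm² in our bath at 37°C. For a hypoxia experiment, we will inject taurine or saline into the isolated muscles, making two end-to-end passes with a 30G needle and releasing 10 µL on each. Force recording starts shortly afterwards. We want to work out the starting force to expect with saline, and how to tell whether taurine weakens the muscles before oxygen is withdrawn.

Each control undergoes puncture and then filling, so its force equals intact force × puncture factor × fluid factor. Needle area suggests a puncture factor near 1, but the passes actually leave roughly 0.7. This much saline contributes a factor of about 1.

Thus, expect 26 × 0.7 × 1 ≈ 18 N/cm².

Taurine muscles share both factors, so dividing their force by the saline value isolates taurine's effect. Since 0.7 comes from sparse evidence, verify it using untreated, needle-only and saline muscles at 100–200 Hz. Twitches can conceal the loss.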